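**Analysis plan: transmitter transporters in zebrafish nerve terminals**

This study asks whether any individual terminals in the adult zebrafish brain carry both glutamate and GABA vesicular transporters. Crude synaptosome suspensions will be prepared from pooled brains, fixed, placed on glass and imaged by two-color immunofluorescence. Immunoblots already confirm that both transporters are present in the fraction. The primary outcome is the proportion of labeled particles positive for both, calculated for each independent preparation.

**Eligible samples.** Formaldehyde-fixed suspensions will be excluded, because even brief, cold, quenched exposure clumps terminals and could mimic coexpression. Samples in PBS will instead receive 2 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes, then 50 mM glycine, pH 7.0, for 30 minutes at 4°C. The negatively charged particles will adsorb to polylysine glass for one hour without centrifugation. Pelleting and holding times will be minimized, since unfixed terminals also aggregate.

**Quality checks.** EGS has only qualitative support, from mouse material. We will therefore verify antibody staining and require brightfield size distributions to match unfixed controls plated at the same density. Loading will be lowered until the double-positive fraction stops falling.

**Interpretation.** Transporter overlap is our outcome, so it cannot also serve as the aggregation control. Two separately dyed aliquots will be pooled before processing, and particles bearing both dyes will be counted. This count underestimates aggregation because same-color aggregates go undetected. We will infer shared terminals only if transporter overlap clearly exceeds what aggregation could explain.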